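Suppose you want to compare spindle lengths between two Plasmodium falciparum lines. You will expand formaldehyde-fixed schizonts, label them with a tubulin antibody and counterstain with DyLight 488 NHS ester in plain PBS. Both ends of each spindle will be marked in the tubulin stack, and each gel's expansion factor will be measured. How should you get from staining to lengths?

A length read hastily from a flat projection would underestimate any tilted spindle. Expansion scales all three axes, so the original length is √(Δx² + Δy² + Δz²) divided by the expansion factor, using calibrated distances between the ends.

The counterstain's diluent matters when a measurement depends on boundaries, since this dye outlines membranes in 3% BSA/PBS and highlights dense structures in PBS. Here, however, every coordinate comes from tubulin, and no membrane outline enters the calculation. Keep the plain PBS counterstain for both lines and measure the spindles as planned.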